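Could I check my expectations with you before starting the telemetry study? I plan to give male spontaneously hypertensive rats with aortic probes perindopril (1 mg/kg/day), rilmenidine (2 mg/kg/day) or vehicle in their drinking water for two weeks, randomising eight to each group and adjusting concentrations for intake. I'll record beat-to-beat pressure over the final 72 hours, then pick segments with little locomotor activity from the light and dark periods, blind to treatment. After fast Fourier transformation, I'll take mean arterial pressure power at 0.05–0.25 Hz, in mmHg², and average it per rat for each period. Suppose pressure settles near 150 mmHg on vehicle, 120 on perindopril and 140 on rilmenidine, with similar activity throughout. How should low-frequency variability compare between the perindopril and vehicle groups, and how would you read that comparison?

Spectral power is the variance of pressure within a frequency band, so in mmHg² it goes with the square of the size of the swings. Slow swings arise largely from changes in vascular resistance, and since pressure is roughly flow times resistance, the same percentage change in resistance moves pressure by fewer mmHg when the mean is lower.

Would that be enough to matter here? Perindopril takes pressure from 150 to 120, a ratio of 0.8, which squares to 0.64. If fluctuations stayed proportional to the mean, power would fall by about 36% with no change in relative variability. That is as large as a drug effect you might hope to find. Blinding and quiet segments won't remove it, and rilmenidine doesn't control for it, because at 140 mmHg the same scaling predicts only a 13% fall.

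So I'd expect lower absolute power on perindopril, probably in both light and dark periods, but I couldn't read that alone as evidence that angiotensin II drives these oscillations. It may contribute, yet lower pressure could produce the same ranking of your three groups.

I'd report absolute power alongside power divided by each rat's squared mean pressure. A fall of about a third that vanishes on normalising is compatible with simple scaling, whereas a clear remaining reduction suggests something more. Since proportional scaling is itself an approximation, attributing that remainder to ACE inhibition would call for another group brought to about 120 mmHg by a different mechanism, perhaps with hydralazine.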